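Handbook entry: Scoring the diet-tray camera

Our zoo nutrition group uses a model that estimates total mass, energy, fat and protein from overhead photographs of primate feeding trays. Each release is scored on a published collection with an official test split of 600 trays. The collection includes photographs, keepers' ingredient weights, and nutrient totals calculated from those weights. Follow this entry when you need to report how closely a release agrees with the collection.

Audit the reference values before looking at predictions, then score against both the original and corrected labels. Even in an official collection, one inflated weight corrupts every nutrient that ingredient supplies, making a sensible model look imprecise and biased low.

1. **Tabulate each target's quartiles, standard deviation and extremes in every split.** This exposes impossibilities, such as a marmoset meal weighing kilograms. Skew alone is normal.
2. **Compare each ingredient with its usual portions, and check that ingredients sum to the stated totals.** Take particular care here, because a believable tray mass can hide a corrupt entry that still inflates the nutrients.
3. **Inspect photographs of flagged trays.** Correct weights only on independent evidence, such as a clear decimal slip, then recompute mass and all nutrients. Keep real large feeds, exclude irreparable records from the corrected version, and log every change so others can check it.
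4. **Score the same predictions twice.** With d as prediction minus reference, mean absolute error (MAE) is mean(|d|), percentage error is 100 × MAE / mean(reference), and Bland–Altman limits are mean(d) ± 1.96 × SD(d). Recompute the reference mean for each version, since corrections shift it. Expect the limits to change most: they depend on squared errors, so gross mistakes in under 1% of trays can widen them severalfold.
5. **Report both versions, with the numbers changed and excluded.** The original allows comparison with published work, while the corrected better reflects accuracy. If the audit finds no errors in your split, one evaluation suffices.
6. **Check the Bland–Altman plots for isolated points that still set the limits.** Also inspect trays that nearly all models miss. They may contain unlisted food or simply be difficult, so a large residual alone never justifies removal.

Do all this before weeding out poor test photographs, which is likely to gain much less.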